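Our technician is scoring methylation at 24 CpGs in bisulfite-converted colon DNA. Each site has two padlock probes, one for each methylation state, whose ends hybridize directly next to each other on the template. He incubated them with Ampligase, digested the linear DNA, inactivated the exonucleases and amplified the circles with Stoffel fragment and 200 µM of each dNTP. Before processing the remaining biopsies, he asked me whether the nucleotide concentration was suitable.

Keep the 200 µM dNTPs and run the remaining biopsies with the usual controls. That is a normal concentration for PCR, which is the only step here that uses nucleotides.

There is reason to go far lower when Stoffel fragment must copy about 100 bases of converted DNA between a probe's arms before Ampligase closes it. Correct circles then compete with empty and chimeric products, and 5–50 nM dNTPs with a 16-hour fill near 50 °C can give more inserts. Even there, labs report mixed results, and anyone using that format should check with a sequenced titration.

His probe ends sit side by side, so there is no gap to fill. The ligase has finished making circles before any polymerase is added, and nanomolar dNTPs would only starve the amplification.

He should include no-ligase and no-template reactions to measure background, along with methylated and unmethylated standards and a known mixture. If the blanks are clean and the standards read as expected, he can score the samples as planned.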